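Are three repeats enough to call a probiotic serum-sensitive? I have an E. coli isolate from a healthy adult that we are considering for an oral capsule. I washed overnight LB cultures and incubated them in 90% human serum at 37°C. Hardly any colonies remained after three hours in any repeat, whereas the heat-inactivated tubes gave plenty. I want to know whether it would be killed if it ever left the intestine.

Serum survival depends on how the bacteria were grown beforehand. An E. coli killed after LB can multiply in serum after minimal medium, so more LB repeats cannot settle this. Grow parallel cultures in LB and M9 with 0.4% glucose, omitting iron, yeast extract and casamino acids. Wash them, assay promptly, and judge by the highest CFU(t)/CFU(0). Gut-grown cells appear to resemble minimal-medium cultures, although the evidence covers few strains. If you can, confirm with bacteria washed from fresh feces of mice colonized only with your isolate, without culturing them first.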